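Dear colleague,

A band of normal strength appears on a blot when a working copy of the partition gene parB is inserted beside the broken one in Pseudomonas. Yet the bacteria can still misplace their chromosomes and swim poorly. The reason is unknown, but anyone trusting the band would announce a rescue.

Something similar troubles biochemists loading DNA into the cohesin protein ring. They count DNA that withstands cold salt washes, but an incompletely loaded complex withstands them too. These cases share a pattern: the test can be passed before the job is done. Now to your project.

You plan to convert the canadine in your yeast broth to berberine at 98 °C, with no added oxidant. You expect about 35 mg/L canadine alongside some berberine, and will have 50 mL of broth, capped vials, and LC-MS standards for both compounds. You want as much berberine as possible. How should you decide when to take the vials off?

A shrinking canadine peak would be your reassuring band, or your wash-resistant DNA. It reports the first step of an oxidation that removes four electrons altogether. Follow it and you will stop early, writing off material that is probably only partly oxidized. The cohesin workers use warmth to strip their intermediate away, whereas you can use it to carry yours forward.

Let berberine set the time. Going from 4 to 36 hours can increase it about fourfold. Fill replicate vials equally, leaving air above, and sample at 0, 4, 12, 24, 36 and 48 hours. Finish when widely spaced samples show no rise beyond replicate scatter. Then subtract the berberine present at time zero and divide by starting canadine, in molar units, since your yield could be anywhere from about a third to 80%.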